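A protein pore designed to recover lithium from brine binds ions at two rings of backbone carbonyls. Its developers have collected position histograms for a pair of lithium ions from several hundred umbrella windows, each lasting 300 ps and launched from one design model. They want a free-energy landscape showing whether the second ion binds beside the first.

Each histogram is a mixture, P(z) = Σₛ fₛP(z|s), where z gives ion positions and fₛ is the fraction of time in rotamer s. Even outward-pointing side chains can tilt their carbonyls, changing P(z|s). When flips are scarce, fₛ reflects history, so merging windows can obliterate a well.

Fixing s eliminates those arbitrary weights. Therefore, search the lining residues' trajectories for slow torsions, restrain each rotamer in turn across all windows, and build separate landscapes. Recover the true weights from torsional free-energy profiles F(χ) at each fixed occupancy, integrating exp[−F(χ)/kT] over each basin and normalizing.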